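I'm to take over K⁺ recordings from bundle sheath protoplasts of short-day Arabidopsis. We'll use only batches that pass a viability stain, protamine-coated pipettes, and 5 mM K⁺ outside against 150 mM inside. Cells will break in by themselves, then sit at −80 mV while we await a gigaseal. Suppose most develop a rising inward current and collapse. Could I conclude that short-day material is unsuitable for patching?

The obvious suspect would be a digest that kills the cells, but the stain screens out such batches. What strikes me is that every attempt would pass through the same waiting step. When all samples share a handling condition, repeated failure can't distinguish poor material from material that dislikes the handling.

The shared condition here is −80 mV after break-in without a tight seal. Arabidopsis leaf protoplasts in that state often show just this runaway inward current at negative holds. Why is unknown, and I have only one laboratory's experience to go on, but it means that I might reject perfectly usable plants over an amplifier setting.

To give them a fair test, I'll have the command at 0 mV before the pipette touches. The current should then shrink and stabilize, usually within ten minutes. A small current near zero doesn't prove a good seal, so I'll measure input resistance and access with small steps. Negative voltages will be confined to one-second pulses, separated by 20–30 seconds at 0 mV, even though that leaves K⁺ channels open. I'll question the plants only if cells still fail on that protocol while long-day controls survive it.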